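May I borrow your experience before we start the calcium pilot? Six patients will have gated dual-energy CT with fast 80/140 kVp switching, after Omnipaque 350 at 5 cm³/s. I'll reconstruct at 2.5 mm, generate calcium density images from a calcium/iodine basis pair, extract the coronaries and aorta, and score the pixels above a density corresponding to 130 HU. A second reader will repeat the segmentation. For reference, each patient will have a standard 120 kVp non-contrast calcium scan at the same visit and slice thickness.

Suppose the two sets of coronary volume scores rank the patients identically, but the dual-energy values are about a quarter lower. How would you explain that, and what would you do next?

I'd read that as a systematic scale difference, with dual-energy still tracking calcium burden. A density cutoff only approximates 130 HU at 120 kVp, and differences in blooming and partial volume move plaque edges across it, so losing a quarter of the volume is plausible.

Could enhanced blood be confusing the threshold? The decomposition assigns iodine to the other image, and residual contrast counted as calcium would raise your scores. Erratic plaque loss would tend to disturb the ranking, although six patients test that only loosely.

Next, I'd plot the paired ratios, calibrate the threshold with a calcium phantom, and validate the correction (roughly 1.33-fold at your current threshold) in a larger, independent group.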